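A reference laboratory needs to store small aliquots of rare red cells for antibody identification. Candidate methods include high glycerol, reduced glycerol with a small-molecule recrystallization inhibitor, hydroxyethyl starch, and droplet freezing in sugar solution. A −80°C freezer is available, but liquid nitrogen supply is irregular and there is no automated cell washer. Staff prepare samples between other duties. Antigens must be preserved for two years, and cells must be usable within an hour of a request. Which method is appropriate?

I would use high glycerol, about 40% w/v final, in small tubes. It preserves antigens well beyond two years at −80°C and tolerates interrupted preparation. Small aliquots can be washed by hand in 30 to 40 minutes.

- Start with fresh, washed packed cells. Slowly add two volumes of 57% glycerolizing solution with mixing, pausing for five minutes after the first quarter.
- Equilibrate for 15 to 30 minutes at room temperature, then freeze 0.5 to 1 mL aliquots.
- Thaw at 37°C, add about half a volume of 9% saline dropwise, and wait three minutes. Dilute slowly with 2.5% saline, spin, then wash in 0.9% until the supernatant is clear.
- Resuspend in red cell preservative so that leftovers can be refrigerated for a validated period.

Practice on common cells first, comparing Fya, Fyb, S and M reactions with weak antisera before and after freezing, and keep spare aliquots for periodic checks. If washing causes heavy hemolysis, slow the additions and include a 1.6% saline step.

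Droplet freezing would be better for very scarce cells if your nitrogen supply became dependable. Hydroxyethyl starch also works best with nitrogen. Reduced glycerol with an inhibitor shortens washing, but remains experimental and would need your own two-year antigen validation. It can also need a closely timed incubation, which is hard to manage between other duties.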